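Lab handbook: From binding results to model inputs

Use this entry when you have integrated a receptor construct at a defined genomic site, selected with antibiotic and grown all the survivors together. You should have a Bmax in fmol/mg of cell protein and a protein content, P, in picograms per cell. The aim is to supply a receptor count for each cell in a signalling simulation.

1. Calculate M = 0.602 × Bmax × P. Binding supplies only this average.
2. Record the distribution as unknown. Depending on the receptor, resistant cells sharing one locus can be uniform or span undetectable to abundant expression.
3. Simulate negative fractions f of 0, 0.25 and 0.5, with expressers averaging M/(1 − f) and coefficients of variation of 35–150%. These trial values matter because the narrow case alone can overcount responders and understate their receptors.
4. If conclusions differ, stain alongside parental cells and use the measured distribution, because Bmax cannot distinguish the scenarios.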